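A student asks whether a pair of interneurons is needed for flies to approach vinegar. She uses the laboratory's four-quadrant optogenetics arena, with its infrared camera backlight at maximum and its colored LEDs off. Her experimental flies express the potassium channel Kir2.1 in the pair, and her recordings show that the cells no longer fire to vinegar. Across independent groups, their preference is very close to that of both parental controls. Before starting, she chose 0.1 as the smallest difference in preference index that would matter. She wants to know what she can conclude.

**Question 1. Must she repeat the experiment at lower brightness before interpreting it?**

No. That precaution applies when light drives an opsin such as GtACR1 or Chrimson. Brightness then sets the dose of the manipulation, and a behavioral effect present in dim light can be missing at maximum. A null in such an experiment calls for several intensities, each with its own controls. Her cells, however, are silenced by Kir2.1, which is not gated by light. The backlight serves the camera and is identical for all genotypes. Turning it down would darken the video and leave the silencing unchanged, so the ordinary comparison of genotypes is right.

**Question 2. How should she analyze the data?**

First, she calculates a preference index for each group by subtracting the number of flies in the air quadrants from the number in the vinegar quadrants and dividing by the total. Each independently tested group counts as one replicate. Second, she confirms that the controls approach vinegar and that all genotypes walk well enough to choose. Third, she subtracts each parental control's mean from the experimental mean and calculates a 95 percent confidence interval for each difference. Finally, she compares those intervals with her chosen range of −0.1 to +0.1. If both lie wholly inside it, the effect is negligible by her standard. If an interval includes zero but crosses a boundary, the estimate is too imprecise, and she needs a larger experiment.

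**Question 3. What may she write if both intervals fall inside the range?**

She may write that firing in this pair is not required for vinegar approach under the conditions tested. Her recordings verify the inhibition, and her intervals exclude a meaningful change. She should state the odor concentration and hunger state, and note that prolonged silencing can allow other cells to compensate. She has no need for further lighting conditions.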